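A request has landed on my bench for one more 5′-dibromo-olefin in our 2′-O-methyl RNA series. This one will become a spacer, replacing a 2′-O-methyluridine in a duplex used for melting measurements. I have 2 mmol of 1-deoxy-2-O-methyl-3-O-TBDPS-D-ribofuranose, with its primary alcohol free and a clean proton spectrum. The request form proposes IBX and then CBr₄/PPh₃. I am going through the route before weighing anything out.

A hurried review would see "2′-O-methyl" and wrongly add tritylation, benzoylation and detritylation to this route. That detour belongs to 2′-O-methyluridine and its 2′-fluoro counterpart, which can give mostly a polar dead end unless N3 is protected. The tentative explanation is a reaction between the uracil and the new aldehyde. My compound is a 1-deoxy sugar, so it has no uracil to react and no N3 to protect. Benzoyl chloride would merely cap the alcohol I want to oxidize.

I will follow the form, starting with a small portion as I would for any unfamiliar sugar. It gets IBX (2.5 equivalents) in acetonitrile for two hours, with the bath at 85 °C and the shield up. Once I have chilled, filtered and dried the crude aldehyde, I will drip it into CBr₄ (2 equivalents) and PPh₃ (4 equivalents) that have spent half an hour in ice-cold dichloromethane. Two hours at room temperature, workup and chromatography should finish it. If I see a vinyl doublet and the isotope pattern for two bromines, I will run the rest.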